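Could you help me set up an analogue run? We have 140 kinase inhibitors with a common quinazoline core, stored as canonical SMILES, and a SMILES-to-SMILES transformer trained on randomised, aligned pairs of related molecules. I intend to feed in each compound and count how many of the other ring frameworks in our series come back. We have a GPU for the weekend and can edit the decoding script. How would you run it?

Rewrite every input so that its SMILES begins with the quinazoline atoms. Aligned training pairs often start alike, so the model probably copies early atoms and edits later ones. Canonical strings often start in a substituent, protecting the wrong part. Reordering may raise sampled recall severalfold.

Match the core with a substructure query, shuffle atoms repeatedly with RDKit's RenumberAtoms, and write with canonical=False. Use _smilesAtomOutputOrder to keep one string per inhibitor that opens with the core, or completes it soonest. Simply rooting at a core atom lets the traversal wander off early.

For a smaller extra gain, supply the opening core tokens as already generated, provided they neither fix a substituent nor close a position you want varied. Draw about 5,000 multinomial samples per input at temperature 1.2, dropping partial strings that cannot become valid.

Score each input by the fraction of distinct known Bemis–Murcko scaffolds recovered, excluding its own from both counts, and average. The evidence is thin, so first confirm on a few inhibitors that recall and core retention beat canonical inputs.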